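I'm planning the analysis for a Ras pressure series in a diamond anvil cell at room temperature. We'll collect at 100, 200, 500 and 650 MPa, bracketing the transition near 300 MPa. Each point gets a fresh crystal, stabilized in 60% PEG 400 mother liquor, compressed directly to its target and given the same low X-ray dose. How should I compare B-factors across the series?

Accumulated radiation damage is the familiar threat to such comparisons, but fresh crystals and equal low doses take care of it. I'm more concerned that half your samples go through a structural switch without stopping. Molecules locked into an array probably switch as a group only slowly, and forcing the pace scrambles them among conformations. Expect your two upper crystals to lose diffraction, leaving no B-factors to compare. You might then call the high-pressure state disordered, although it can be better ordered than the state at 200 MPa.

To have those data, give both crystals a night well beneath the transition. Keep each near 200 MPa for 12–16 hours, check for pressure drift, and only then step up to its target, collecting when the unit cell is steady. With one anvil cell, that means booking two nights. Plot volume against pressure to look for the break, which may be a slight expansion, and compare identically refined B-factors on either side of it.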